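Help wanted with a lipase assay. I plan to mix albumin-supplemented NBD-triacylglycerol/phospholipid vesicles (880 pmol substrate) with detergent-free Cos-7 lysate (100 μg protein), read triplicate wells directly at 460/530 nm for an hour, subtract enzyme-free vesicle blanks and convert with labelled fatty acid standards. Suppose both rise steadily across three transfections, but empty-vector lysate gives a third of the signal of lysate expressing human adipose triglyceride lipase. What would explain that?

The most likely explanation is the Cos-7 cells' own lipases and esterases. Empty-vector lysate still contains these, including some native ATGL, and 100 μg is a substantial amount of protein. The short NBD-labelled chain typical of these substrates is also accessible to several hydrolases, so a background of one third is unsurprising.

NBD is sensitive to its surroundings, so intact substrate could brighten on meeting lysate, and your enzyme-free blank would not correct for that. However, triacylglycerol is very insoluble and transfers poorly out of vesicles without detergent or a specialised transfer protein, and albumin is already present in the blanks. A mixing effect would mainly give an early offset, whereas a steady rise for an hour fits enzymatic turnover. Any small optical contribution should also be shared by both lysates at equal protein.

Fit the slopes, subtract empty vector from ATGL, and convert using standards in the same reaction mixture. About two thirds of the signal is attributable to the expressed enzyme, giving roughly twice the endogenous activity on top of that background.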